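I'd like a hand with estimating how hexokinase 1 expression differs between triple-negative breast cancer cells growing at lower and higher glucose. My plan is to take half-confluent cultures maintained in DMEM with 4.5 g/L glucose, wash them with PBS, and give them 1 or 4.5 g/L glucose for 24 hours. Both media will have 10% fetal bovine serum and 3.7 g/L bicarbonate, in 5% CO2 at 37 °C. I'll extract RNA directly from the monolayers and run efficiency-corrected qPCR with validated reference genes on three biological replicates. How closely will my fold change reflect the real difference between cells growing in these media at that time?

Your fold change should closely reflect the real difference in HK1 mRNA at 24 hours. Direct lysis preserves the cells' state, and efficiency correction with validated reference genes deals with the main measurement biases.

It would mean something different if the lower glucose were killing cells, because you would then be measuring a stress response in the survivors. However, 1 g/L is about 5.5 mM, which is normal blood glucose. A half-confluent culture in a usual medium volume might consume roughly a third to a half of that in a day, leaving millimolar glucose, along with glutamine and serum. Starvation death generally requires glucose to be nearly exhausted, so it is not a realistic explanation here.

The straightforward reading holds. Calculate the ratio within each biological replicate, average on the log scale and report a confidence interval. With three replicates, a twofold change should usually be clear, while a 20% change may be lost in the scatter. A ratio near one would be quite believable, since HK1 is often fairly steadily expressed.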